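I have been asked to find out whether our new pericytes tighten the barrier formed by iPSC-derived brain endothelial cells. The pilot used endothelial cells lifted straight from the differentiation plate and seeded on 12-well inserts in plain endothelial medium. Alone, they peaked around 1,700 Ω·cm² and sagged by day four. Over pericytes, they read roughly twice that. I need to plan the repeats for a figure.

Before repeating this, I should ask whether the control was as good as it could be. These cells went down without ROCK inhibitor. We save it for thawing, but fresh cells also attach and spread better with it. Leaving it out can halve resistance, and pericytes restore the loss, which could explain the entire pilot. More repeats would just reproduce that ambiguity.

I will split one suspension and seed half with 10 µM Y-27632 and half without. At 24 hours, both compartments get inhibitor-free endothelial medium. Only then will half of each set go over pericytes, so the pericytes never meet the drug.

I need duplicate filters from three differentiations, read daily for a week, with TEER = (resistance − blank) × area. If pericytes merely lift untreated cells to the treated monoculture's level, I will call it rescue of plating stress. If they beat a high, stable treated control, I can argue for enhancement. The evidence for rescue comes from one donor background, so these four groups must settle it for our line.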